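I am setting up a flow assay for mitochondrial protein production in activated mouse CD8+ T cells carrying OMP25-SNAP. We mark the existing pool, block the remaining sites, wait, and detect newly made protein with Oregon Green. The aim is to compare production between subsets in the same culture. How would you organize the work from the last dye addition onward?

Measure synthesis immediately after cold washes, and count any further time at 37°C as a degradation chase. During the customary warm washout, autophagy removes green signal, especially from cells with little old label. Rapid turnover then resembles weak production.

Give the cells 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, wash two or three times (five minutes, 4°C), and acquire straight from ice. They should be clearly brighter than tag-negative and freshly blocked controls. If they are not, wash more or use less dye.

Meanwhile, rewarm sister aliquots with 20 nM bafilomycin A or vehicle, added right away, and sample at 30, 60 and 120 minutes. Within each division and old-label gate, subtract the matching tag-negative median from the sample median to obtain S(t). Your best synthesis estimate is S(0), and retention is S(t)/S(0). Late-appearing dim cells that become fewer with bafilomycin point to clearance.

This advice rests on one reporter in one cell type, and the assay cannot distinguish acid quenching from protein destruction.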